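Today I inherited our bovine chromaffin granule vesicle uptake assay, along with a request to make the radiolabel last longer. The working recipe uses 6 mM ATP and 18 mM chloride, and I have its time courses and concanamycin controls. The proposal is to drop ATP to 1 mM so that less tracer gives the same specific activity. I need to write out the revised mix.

Chloride has to come down too, because its optimum tracks ATP. Keeping 18 mM would put me on the inhibitory side, and boosting potential with nigericin would not help, since lost potential does not explain that decline.

I will start at 5 mM and confirm the peak in our vesicles with 0, 2, 5, 10, 20 and 50 mM, each against concanamycin. Acetate will replace the missing salt, and creatine phosphate with creatine kinase will maintain ATP. Sulfate, phosphate and phosphoenolpyruvate stay out because they inhibit transport.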